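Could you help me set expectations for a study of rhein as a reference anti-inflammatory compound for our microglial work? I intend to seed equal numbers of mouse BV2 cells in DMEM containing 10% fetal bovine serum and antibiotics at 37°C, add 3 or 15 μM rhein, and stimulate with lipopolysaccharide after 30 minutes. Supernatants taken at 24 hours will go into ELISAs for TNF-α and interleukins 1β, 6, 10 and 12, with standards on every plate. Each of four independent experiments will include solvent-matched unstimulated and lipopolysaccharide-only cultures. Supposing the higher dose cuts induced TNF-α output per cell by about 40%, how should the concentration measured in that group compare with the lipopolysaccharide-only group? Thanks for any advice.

The concentration in a supernatant depends on how much each cell releases, how many cells are releasing it and the volume of medium. With equal seeding and equal volumes, a change in output per cell carries straight through to the ELISA, provided cell numbers stay comparable.

That raises the question of whether rhein could kill cells or slow their growth enough to lower the reading further. Its toxicity in cultured cells generally becomes substantial at several tens of micromolar or above. Your top dose is 15 μM, and albumin in the 10% serum binds rhein and lowers its free concentration. Much of the TNF-α is also released in the first several hours after lipopolysaccharide, before a slight difference in growth could have much effect on cell number. Any such contribution should be small beside a 40% change, and the solvent is matched between groups.

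The reduction applies to the induced portion of the signal. As an illustration, if unstimulated cultures read 100 pg/mL and lipopolysaccharide alone gives 3,100, the induced 3,000 would fall to 1,800, for a measured value of 1,900 pg/mL. Absolute levels will vary between your four experiments, so make the comparison within each one before averaging.

You should expect the 15 μM group to show about 60% of the lipopolysaccharide-only TNF-α concentration after baseline subtraction, with the raw concentration likewise about 40% lower when the baseline is small.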